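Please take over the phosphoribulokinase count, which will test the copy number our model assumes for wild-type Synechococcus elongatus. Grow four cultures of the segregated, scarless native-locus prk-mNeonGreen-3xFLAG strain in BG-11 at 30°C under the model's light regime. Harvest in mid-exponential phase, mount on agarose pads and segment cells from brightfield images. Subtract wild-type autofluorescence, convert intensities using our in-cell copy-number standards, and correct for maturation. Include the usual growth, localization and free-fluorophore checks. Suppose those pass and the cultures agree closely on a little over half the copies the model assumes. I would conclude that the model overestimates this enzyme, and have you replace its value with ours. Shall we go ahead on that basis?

The microscope will count fluorescent fusion proteins in the engineered strain, whereas the model needs phosphoribulokinase (PRK) molecules in the wild type. A shortfall could arise either in detecting the fusion or in treating those two quantities as equal.

Detection looks well covered. Photosynthetic pigments contribute background, but wild-type subtraction handles that provided pigmentation is similar. Light absorption across a cell roughly a micrometre thick is unlikely to hide nearly half the signal, and in-cell standards account for much of the effect of cytoplasm on brightness. Immature fluorophore is corrected for, segregation excludes leftover untagged chromosomes, and the free-fluorophore check addresses cleavage.

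What remains is whether the tag changes how much PRK the cell contains. A scarless insertion preserves the promoter, but it alters the transcript's 3′ end and adds roughly 30 kDa to each subunit, which could affect message stability, folding or turnover. Normal growth would not exclude this, because PRK capacity may exceed demand enough for a halving to go unnoticed. The remaining protein could localize normally, and completely degraded fusion would leave no free fluorophore. All four cultures would share the bias. You could therefore see exactly this result even if the model were right.

I would do the imaging with one addition before replacing the value: compare PRK per cell in wild-type and tagged cultures, grown and harvested together, by targeted mass spectrometry of shared PRK peptides. An anti-FLAG blot cannot do this because it misses the wild-type protein. If the strains match, I would be fairly confident that the model is too high and would adopt your count. If they differ, I would scale the count by the wild-type-to-tagged ratio before judging the model. I cannot say that the tag lowers abundance, but it is plausible enough to hold the update.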